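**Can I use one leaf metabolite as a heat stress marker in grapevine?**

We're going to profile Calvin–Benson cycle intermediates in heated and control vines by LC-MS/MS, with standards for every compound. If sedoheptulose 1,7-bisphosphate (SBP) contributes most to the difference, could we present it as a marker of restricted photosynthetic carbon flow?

**Best answer:** That needs more than standards. In cassava and maize leaves, much of the measured SBP can remain unlabelled during ¹³CO₂ feeding, so totals can overstate the active pool. Grapevine might share that problem.

Compare your treatments with SBP included and excluded, and trust what holds both ways. Since your marker is SBP itself, also feed ¹³CO₂ to about three leaves per treatment, freeze-clamping in the light at 30 and 60 minutes. Use its total if it labels as heavily as neighbouring intermediates, and otherwise drop it. Until then, call the marker unvalidated.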